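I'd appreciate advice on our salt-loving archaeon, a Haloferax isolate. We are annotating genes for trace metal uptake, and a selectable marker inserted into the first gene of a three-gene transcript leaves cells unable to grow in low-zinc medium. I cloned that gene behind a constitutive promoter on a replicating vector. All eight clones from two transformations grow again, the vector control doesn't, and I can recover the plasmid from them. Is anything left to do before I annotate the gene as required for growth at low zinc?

Yes. The most useful thing you can do is see whether the other two genes have come back on in those eight clones.

Your marker may block their expression. Since the insert matches the chromosome, a crossover on the far side of the marker could put your constitutive promoter and a complete first gene in front of them, while keeping the marker. A double crossover could repair the locus outright. Either would restore growth even if the first gene had nothing to do with zinc.

Your controls leave this open. The bare vector lacks the matching insert, free plasmid can persist beside an integrated copy, and downstream expression can return in every clone across transformations. The support for recombination as the cause is limited and comes from bacteria, so I can't give you odds for your isolate. Here is how to find out.

1. Repeat the growth assay with wild type, mutant, vector control and rescued clones. Harvest RNA from those same cultures, soon enough after the shift to low zinc that the mutant is still healthy. Run RT-qPCR for genes two and three.
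2. Amplify the locus using chromosomal primers beyond the cloned region to look for repair. Look for integration with vector-to-chromosome PCR or a Southern blot. Haloferax carries many chromosome copies, so watch for mixtures.
3. If growth recovers while both genes stay silent, your gene suffices for rescue. If they are expressed again, annotate only the operon for now.
4. To settle that second outcome, build an unmarked in-frame deletion and complement it at a distant site, sharing as little sequence as possible. You could instead give the present mutant just genes two and three. Recheck expression either way.
5. If you have an equally polar insertion that leaves gene one functional, test it. Normal growth would argue against downstream loss alone and support your annotation.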